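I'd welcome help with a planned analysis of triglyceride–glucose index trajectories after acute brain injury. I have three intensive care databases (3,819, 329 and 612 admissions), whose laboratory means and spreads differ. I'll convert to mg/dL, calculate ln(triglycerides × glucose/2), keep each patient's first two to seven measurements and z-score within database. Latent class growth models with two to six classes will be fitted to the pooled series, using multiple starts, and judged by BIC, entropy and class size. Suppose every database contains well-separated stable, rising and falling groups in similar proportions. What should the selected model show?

I'll follow what each step does to the numbers. Unit conversion and the logarithm turn any proportional laboratory bias into an additive offset, which centring removes. Z-scoring also rescales slopes, but with one mean and standard deviation per database it preserves each trajectory's direction. It could misalign classes if their proportions differed greatly between sources, but here they are similar.

Pooling gives the largest database about 80% of the patients, so it will dominate the fitted curves. To create source-specific classes, though, the mismatch left after standardising would have to rival the gaps between the groups. With the same well-separated patterns everywhere, that is unlikely.

Keeping two to seven measurements gives some patients little information about slope. That should blur their individual assignments without erasing the groups, provided measurement spacing is broadly comparable.

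Finally, the model itself treats each class as one curve plus independent noise. With 4,760 patients, persistent individual differences could lead BIC to favour splitting a real group into parallel bands. That is plausible, but such splits generally lower entropy or produce small classes, and you are judging those too.

So I expect the selected model to show three classes, stable, rising and falling, with high entropy and similar shares in each database. BIC should improve sharply up to three, with much smaller gains, if any, afterwards. I would tabulate membership by database as confirmation and read the classes as shared patterns, remembering that their levels are relative to each database's mean.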